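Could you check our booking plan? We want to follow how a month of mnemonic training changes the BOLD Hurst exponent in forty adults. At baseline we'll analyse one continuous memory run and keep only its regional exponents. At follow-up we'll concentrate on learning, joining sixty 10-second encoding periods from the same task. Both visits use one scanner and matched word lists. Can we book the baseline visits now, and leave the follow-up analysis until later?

Your method of constructing the series changes at the same moment as the thing you want to study. When an estimate depends on temporal order, such a switch can produce a step in everyone's results, and nothing in the before-and-after difference separates it from real change.

Here that step would probably be upward. Short, onset-locked BOLD segments, once joined, generally give exponents about 0.2 to 0.3 above the intact run, near those of segmented rest. Interference with the trial rhythm may be responsible. You could report a training effect even if training did nothing, with no baseline time series left to check.

Settle the analysis before booking, because spliced follow-up values need equally spliced baseline values. Keep the full time series and stimulus onsets, use the same trial timing at both visits, and join sixty 10-second encoding periods from each. Add about ten minutes of rest to both bookings, to be cut, shuffled and matched in length. Fit everything over one shared straight range of small scales, then compare visits, and each visit with its segmented rest, within individual regions.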